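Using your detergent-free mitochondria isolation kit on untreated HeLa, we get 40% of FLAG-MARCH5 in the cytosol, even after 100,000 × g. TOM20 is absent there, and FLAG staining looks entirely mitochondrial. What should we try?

My best bet is that FLAG-MARCH5 is being released during the prep. Despite its four transmembrane segments, a substantial share can leave mitochondria without detergent while TOM20 stays behind. It looks mitochondrial in your cells, and the absence of TOM20 argues against ordinary membrane carryover.

The ATPase p97/VCP may keep extracting it after lysis, so try 10 µM of its inhibitor NMS-873 in the lysis buffer. The cause and benefit are unproven, so include a vehicle control. Don't pretreat the cells, which blocks real relocation.

Run the cytosol and pellet beside cells lysed directly in SDS buffer, including an untransfected cytosol control to exclude a FLAG cross-reacting band. A smaller cytosolic band suggests that a protease has freed the tagged end. Add fresh inhibitors, including EDTA, and keep everything ice cold.

If it is full length, split a homogenate, spinning half immediately and half after an hour on ice. An increase with waiting points to release after lysis. Process fewer samples, use the gentlest effective disruption, and spin without pauses. Try 10 mM fresh N-ethylmaleimide in a parallel sample, since it blocks ubiquitination and extraction by p97.

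If neither timing nor inhibitors make a difference, overexpression may be leaving an uninserted pool that staining misses. Use five to ten times less plasmid and compare endogenous MARCH5. Light vesicles are less likely, but would usually pellet after diluting the supernatant and spinning at 200,000 × g for an hour.

As a fallback, treat cells with about 0.02% digitonin for five minutes on ice and blot the released and retained material. If LDH comes out while MARCH5 stays with TOM20, use that method for your measurements.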